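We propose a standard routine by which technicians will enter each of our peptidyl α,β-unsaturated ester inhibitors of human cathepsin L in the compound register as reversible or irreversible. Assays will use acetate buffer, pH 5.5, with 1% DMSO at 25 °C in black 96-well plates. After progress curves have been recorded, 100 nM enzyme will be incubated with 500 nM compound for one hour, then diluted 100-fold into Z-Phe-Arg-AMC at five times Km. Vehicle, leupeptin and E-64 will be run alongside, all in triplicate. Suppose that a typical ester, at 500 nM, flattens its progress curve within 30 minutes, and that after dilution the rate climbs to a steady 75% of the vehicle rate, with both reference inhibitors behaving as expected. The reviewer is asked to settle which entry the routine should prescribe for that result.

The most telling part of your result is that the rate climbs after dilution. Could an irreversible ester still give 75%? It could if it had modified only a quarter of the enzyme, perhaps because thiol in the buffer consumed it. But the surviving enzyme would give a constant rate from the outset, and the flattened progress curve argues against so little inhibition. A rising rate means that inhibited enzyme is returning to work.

Would it still return if you had waited longer before diluting? Your register describes the compound, but the test captures a single moment. Carryover of 5 nM ester might explain the missing quarter, in which case recovery should stay near 75% however long you wait. Alternatively, a quarter of the bound enzyme might become permanently modified each hour. Recovery after 12 hours would then be 0.75 raised to the twelfth power, or about 3%. That is no forecast, but it shows that opposite entries fit your result. E-64 reacts quickly, so its good behaviour cannot choose between them.

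I could not tell from these numbers how often the second situation arises. It took experiments, so far limited in scope, to find that some suppress cathepsin L within half an hour yet need many hours to stop it recovering, while close relatives finish within one. Each ester therefore needs its own comparison.

I would have your technicians leave this result unclassified and repeat the dilution after both 1 and 12 hours, dividing each final rate by that of vehicle enzyme kept for the same time. If recovery holds steady, they should enter reversible over the period tested. If it falls towards zero, they should provisionally enter slow irreversible inactivation, and if it has fallen only partway, they should add a later time.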